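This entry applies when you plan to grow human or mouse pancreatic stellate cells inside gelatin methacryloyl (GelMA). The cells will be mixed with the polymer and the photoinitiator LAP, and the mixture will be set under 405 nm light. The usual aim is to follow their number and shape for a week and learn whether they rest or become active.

Protect the cells before curing. LAP and light together arrest and kill these cells at gel-setting doses, and the round casualties are easily scored as resting.

1. Dissolve the antioxidant N-acetylcysteine in water at 163 mg/mL (1 M). Bring it to pH 7 with sodium hydroxide, because it is acidic.
2. Give cells 5 mM in medium for two hours at 37 °C. This is the protective step. Resist adding more, since 25 mM restores growth less well.
3. Rinse three times with phosphate-buffered saline to limit carryover, then detach and pellet.
4. Suspend one million cells/mL in complete medium with 10% GelMA and 0.1 mg/mL LAP.
5. Cure promptly for 120 seconds at 5.5 mW/cm², which is enough to set the gel, and add ordinary medium.
6. Stain for live and dead cells on days 1 and 7. Record number and shape too, because injured cells can survive without growing.

Expect star-shaped cells and networks within a week, alongside some death. Longer benefit is unsettled, so schedule the main readout by day 7.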